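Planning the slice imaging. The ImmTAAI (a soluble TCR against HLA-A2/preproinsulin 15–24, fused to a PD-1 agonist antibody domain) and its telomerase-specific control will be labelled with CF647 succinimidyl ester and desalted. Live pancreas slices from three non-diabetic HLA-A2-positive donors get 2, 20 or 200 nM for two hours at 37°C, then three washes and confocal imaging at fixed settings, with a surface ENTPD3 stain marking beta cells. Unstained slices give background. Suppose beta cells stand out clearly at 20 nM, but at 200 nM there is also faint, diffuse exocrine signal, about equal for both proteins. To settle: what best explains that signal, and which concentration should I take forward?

If I picked the wrong concentration despite clean controls, where would I have gone astray? Every visible molecule carries dye, so nothing here compares labelled with unlabelled protein. The succinimidyl ester reacts with lysines and amino termini, and could modify either binding end.

To mislead me, labelling would have to shift TCR binding substantially across my tenfold dose steps, or create a new specificity. A few dyes scattered over many amines usually leave most binding sites intact, and clear beta-cell staining at 20 nM shows that plenty of targeting survives. Partial damage would mostly make that dose conservative. Damage to the PD-1 end could go unnoticed, but it would matter for a potency assay, and I am only measuring localisation.

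Could the exocrine signal be real recognition? Two TCRs with different specificities are unlikely to cross-react equally. The proteins do share the PD-1 agonist, but normal acinar cells are not expected to express appreciable PD-1, and the sparse resident T cells would appear as discrete cells. A faint, diffuse signal emerging at the highest dose fits weak sticking, fluid-phase uptake and incomplete washout from thick tissue. Dye-related stickiness or a trace of free dye could contribute, so I wouldn't assume that unlabelled protein is retained to the same extent, but neither changes my choice. Autofluorescence would not rise with dose and is covered by the unstained slices.

I read the exocrine signal as nonspecific, concentration-dependent background, unrelated to the TCR's peptide specificity. I would take 20 nM forward, with the telomerase control at the same concentration and a similar degree of labelling. It gives clear contrast on ENTPD3-positive cells, while 200 nM adds background that I have no need to accept.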